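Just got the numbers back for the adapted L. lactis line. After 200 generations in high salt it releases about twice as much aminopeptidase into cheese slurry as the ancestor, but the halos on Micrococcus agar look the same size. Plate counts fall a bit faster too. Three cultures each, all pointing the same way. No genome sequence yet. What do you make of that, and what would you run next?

My best bet is that the adapted line really does lyse more, because its envelope has become more fragile. Micrococcus halos mainly report diffusible AcmA acting on foreign walls, so they would miss that. The falling counts fit, although chaining also lowers counts.

Next, measure aminopeptidase in both slurry supernatant and fully disrupted cells, with lactate dehydrogenase as a second marker. A higher fraction released supports lysis or leakage, whereas the same fraction of a doubled total means more enzyme production. Alongside, check chain length and follow OD loss in detergent-free buffer at pH 5.2, with and without 4% salt. Also compare them in pH 7 phosphate with and without 0.05% Triton X-100, at both 30 and 37 °C, since plain buffer at 30 °C may give too little lysis. A gap that Triton erases hints at a membrane change.

Send both strains for sequencing now, looking for cell wall or membrane mutations and raised prophage coverage, since easier induction is the other good candidate. Blaming salt specifically would need a control line passaged without it.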